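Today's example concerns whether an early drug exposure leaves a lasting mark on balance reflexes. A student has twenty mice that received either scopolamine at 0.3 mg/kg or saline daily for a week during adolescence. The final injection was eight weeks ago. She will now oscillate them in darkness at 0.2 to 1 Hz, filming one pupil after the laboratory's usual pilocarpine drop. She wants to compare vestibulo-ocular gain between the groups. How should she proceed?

A hasty answer would treat these mice as though their irises were still blocked, and would add medication that could itself lower the gain she wants to measure.

Recall when that extra medication is useful. While systemic scopolamine is acting, it occupies the sphincter's muscarinic receptors, the very ones pilocarpine needs. The pupil can then stay too large to track. In that situation you also weaken the adrenergic dilator, adding brimonidine 0.2%/timolol 0.5% to pilocarpine in every group, although the benefit rests on practical experience.

Now look at her dates. The last injection was eight weeks ago. The drug has long since cleared, and nobody receives an antagonist on recording day. Pilocarpine can reach its receptors, so it should suffice alone. Brimonidine would bring a risk of sedation, and timolol a risk of slowing the heart, with no blockade to justify either.

She therefore follows her usual routine. First, she accustoms the mice to restraint. On the day, she puts the standard pilocarpine drop on the recorded eye, using the same dose and timing in both groups, and wicks away the excess. She waits for constriction, turns off the lights, and confirms that the camera sees the whole pupil margin as the eye moves.

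Next, she calibrates, logs pupil diameter and corrects the calibration for it, as she would in any experiment. She runs the same frequencies at the same peak velocity for each mouse, keeping an eye on alertness and temperature. Both groups follow the same testing schedule, because repeated testing can reduce gain a little.

Finally, she removes blinks and quick phases, fits sinusoids to the eye and table traces, and divides eye amplitude by table amplitude. With one gain per mouse at each frequency, she can compare the groups and ask whether the adolescent exposure had a lasting effect.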